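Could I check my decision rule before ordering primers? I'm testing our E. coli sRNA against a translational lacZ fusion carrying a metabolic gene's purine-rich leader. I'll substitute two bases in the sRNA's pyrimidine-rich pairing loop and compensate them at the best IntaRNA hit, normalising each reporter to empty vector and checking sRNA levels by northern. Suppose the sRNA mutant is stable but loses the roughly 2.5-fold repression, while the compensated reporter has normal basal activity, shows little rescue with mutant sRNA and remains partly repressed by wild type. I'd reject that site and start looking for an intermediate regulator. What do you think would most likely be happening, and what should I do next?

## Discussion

What must be true for failed rescue to reject a site? The sRNA must depend on that one site, in the predicted register, and the swapped pairs must work about as well as the originals. Has anything established that here? Only a prediction favours it. A pyrimidine-rich loop can pair with several stretches of a purine-rich leader, especially since U pairs with both A and G.

Could the mutant sRNA simply be missing? The northern rules that out. Is the compensated reporter broken? Normal basal activity makes that unlikely. Could the sRNA have misfolded or lost Hfq binding? Possibly, though its stability and the small change make me less worried.

What would two sites do? The loop mutation would damage pairing at both, so repression would vanish. Compensating one would restore only part of the interaction. With just 2.5-fold repression to start with, that could look like almost no rescue. Wild type sRNA could still use the untouched site, leaving partial repression. That matches your whole pattern, and neither planned control would expose it.

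Would an intermediate regulator fit too? It could explain the failed rescue. But then changing two leader bases should usually leave wild type repression intact. If repression really weakens, those bases probably matter. A single site that tolerates mismatches is also possible, but it explains the poor rescue less well.

I think direct pairing at more than one site, or in overlapping registers, is the most likely explanation, though the pattern would not prove it. I would not reject the site or start hunting for an intermediate yet. Before ordering primers, scan the leader and early coding sequence for other matches to the loop, including suboptimal hits. Then compensate the best two sites singly and together, and test each reporter with both sRNAs. I'd expect the double change to escape wild type and regain repression by the mutant.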